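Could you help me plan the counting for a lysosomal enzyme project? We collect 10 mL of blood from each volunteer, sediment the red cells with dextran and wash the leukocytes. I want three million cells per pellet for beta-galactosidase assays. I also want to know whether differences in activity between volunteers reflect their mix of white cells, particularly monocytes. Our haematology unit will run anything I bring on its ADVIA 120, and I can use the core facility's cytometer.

Most people would first run the washed cells and copy down the automated differential. That would overstate your monocytes. Neutrophils lose myeloperoxidase during even gentle isolation, and because the ADVIA classifies by that enzyme, some slip into its monocyte gate. Here is what I would do.

1. Record each volunteer's count and differential on untouched blood.
2. Isolate with consistent timing and few spins.
3. Measure the suspension's total in the baso channel, whose nuclear measurements are unaffected. Divide three million by that concentration to get the aliquot volume.
4. Ignore the suspension's automated differential, flagged or not. Measure composition by flow cytometry with lineage markers, then multiply each fraction by three million.
5. Express activity per leukocyte, because residual red cells supply most of the protein. Interpret it alongside the flow results, since monocytes have roughly two to five times the activity of lymphocytes. Expect some lysosomal enzyme loss during isolation too.

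The evidence for the drift comes from one laboratory, so compare your own plots before and after isolation. Look for neutrophils moving left in the peroxidase plot while the baso pattern holds still.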